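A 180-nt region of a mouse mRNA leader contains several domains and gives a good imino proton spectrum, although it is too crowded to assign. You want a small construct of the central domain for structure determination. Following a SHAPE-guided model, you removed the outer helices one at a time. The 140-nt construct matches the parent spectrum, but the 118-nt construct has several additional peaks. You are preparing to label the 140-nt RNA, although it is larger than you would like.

**Likely cause:** Strands left from a severed helix may have found new partners. Cutting further can remove them and restore the fold, so 140 nt need not be the limit. Even probing-guided models can misplace boundaries.

**Remedy:**

1. Trim both ends of the parent by 10, 20, 30 and 40 nt, continuing to the target region. Count any nucleotides added for transcription.
2. Compare each imino spectrum with the parent's under identical conditions. Distrust even one new peak. Provisionally require every parent peak that a shorter fragment retains, since these mark the core.
3. Recombine the primers for asymmetric cuts in 10-nt steps, going well below 118 nt.
4. Where a longer fragment has extra peaks and its shorter neighbour lacks core peaks, extend the shorter one nucleotide at a time, keeping its other end fixed. Then try trimming that other end.
5. Take the shortest fragment with all core peaks and no new ones. Confirm it by imino NOESY overlay and, if possible, activity.

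Evidence for single-nucleotide sensitivity is limited, but the fine scan will show whether your RNA has it.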